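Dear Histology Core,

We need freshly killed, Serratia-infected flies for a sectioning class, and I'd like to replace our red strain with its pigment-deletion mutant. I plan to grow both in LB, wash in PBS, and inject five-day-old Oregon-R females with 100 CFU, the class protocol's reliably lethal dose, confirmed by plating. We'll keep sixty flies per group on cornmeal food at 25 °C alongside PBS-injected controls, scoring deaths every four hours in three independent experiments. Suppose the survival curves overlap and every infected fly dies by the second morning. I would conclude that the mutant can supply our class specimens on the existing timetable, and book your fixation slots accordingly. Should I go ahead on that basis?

The class timetable was built around the red strain, so we need to ask whether anything it depends on disappears with the pigment. Prodigiosin is biologically active, and losing it could conceivably affect virulence. However, injection bypasses the gut barrier, and rapid killing then depends mainly on bacteria multiplying in the haemolymph, withstanding immune defences and secreting damaging proteins. We have little reason to expect pigment to be essential, and any delay that mattered would appear in your survival curves.

Might such a lethal challenge hide a modest difference between strains? It could, and that would matter if we were claiming that pigment plays no part in infection. Here we only need the mutant to kill these flies on schedule at the class dose and temperature, which is exactly what you are testing. Plating guards against pigment skewing a dose estimated from optical density, while the PBS controls would reveal deaths from wounding or handling.

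Next comes freshness, since infected flies deteriorate quickly after death. Knowing only that all were dead by the second morning would leave open the possibility that the mutant killed much earlier. Overlapping curves scored every four hours largely close that gap, so specimens should reach fixation about as fresh as they do now.

Finally, we can ask whether the histology relies on the red colour. Prodigiosin dissolves in the alcohols and clearing agents used in routine processing, and bacteria in sections are ordinarily seen by staining. Nothing you describe uses colour to select specimens either.

If the results come out as you suppose, go ahead and book the fixation slots on the existing timetable. I am confident that the risk of the substitution disrupting your supply is small.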